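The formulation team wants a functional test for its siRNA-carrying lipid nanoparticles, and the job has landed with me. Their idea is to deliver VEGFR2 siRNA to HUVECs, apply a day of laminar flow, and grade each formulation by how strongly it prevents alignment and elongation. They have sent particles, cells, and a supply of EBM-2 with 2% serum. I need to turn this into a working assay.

With the supplied medium, excellent particles could look useless. HUVECs depleted of VEGFR2 still elongate and turn with the flow in EBM-2 with 2% serum. The receptor gets phosphorylated there without being needed for either change. To make shape report on delivery, I need M199, where both changes depend on VEGFR2 with or without supplements.

I'll use M199 containing 20% fetal bovine serum, 50 µg/mL endothelial cell growth supplement, 100 µg/mL heparin and 1% penicillin/streptomycin. Cells go into it four hours before a 24-hour run at 12 dyn/cm². Particles carrying nontargeting siRNA will set the baseline. Conventionally transfected Tie-2 siRNA will show that I can detect a defect, since that requirement survives in both bases.

Because the evidence is modest, I'll qualify the assay first. That means running a confirmed VEGFR2 knockdown and its control in both bases, with matched donors, 2% serum and 15 dyn/cm², and testing the interaction. I'll also measure remaining VEGFR2 protein before rejecting any formulation on cell shape.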